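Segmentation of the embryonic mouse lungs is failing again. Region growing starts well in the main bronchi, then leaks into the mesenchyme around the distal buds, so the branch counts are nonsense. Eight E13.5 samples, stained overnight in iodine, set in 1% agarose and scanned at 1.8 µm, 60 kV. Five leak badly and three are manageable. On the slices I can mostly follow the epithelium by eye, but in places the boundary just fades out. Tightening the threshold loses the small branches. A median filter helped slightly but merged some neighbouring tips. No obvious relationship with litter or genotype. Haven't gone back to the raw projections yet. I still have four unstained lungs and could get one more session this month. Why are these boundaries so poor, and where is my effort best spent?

Most likely, iodine is staining epithelium and mesenchyme almost equally, as both are densely cellular at E13.5. It also leaches into agarose, which could explain the variation. I'd put most effort into preparing the remaining lungs, after an afternoon checking existing data.

Compare good and bad scans. Weak contrast with bright agarose, or longer waits after embedding, suggests leaching. Doubled edges suggest drift or a wrong rotation centre, so check the projections and reconstruct with corrections. If edges are sharp but noisy, replace the median filter with non-local means.

For the new session, try 0.5% phosphotungstic acid in 70% ethanol for two to three days after graded dehydration, since it binds firmly and usually defines epithelium well. Wedge each lung gently in a sealed tip of ethanol, let it settle for an hour, and scan at 40 to 50 kV with longer exposures. Preview one first if possible. If it sits close to the source and keeps moving, try a few layers of reflective Mylar around the tip to reduce radiant heating, though this may matter less at 1.8 µm. Shrinkage will differ, so don't pool dimensions across protocols.

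For the existing eight, try seeded watershed with separate lumen, epithelium and mesenchyme labels. If you only need counts, mark tips by hand, blind to genotype, flagging uncertain ones.

Keep two lungs unstained until you've seen the result. Whole-mount E-cadherin staining with clearing and confocal imaging is your best fallback, because it labels the epithelium specifically.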